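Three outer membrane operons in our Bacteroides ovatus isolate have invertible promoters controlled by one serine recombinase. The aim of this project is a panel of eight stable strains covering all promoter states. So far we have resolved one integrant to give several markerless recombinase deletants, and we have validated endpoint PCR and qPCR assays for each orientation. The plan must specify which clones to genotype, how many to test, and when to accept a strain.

Deletants retain the orientations of the cells they came from, which are usually the commonest in the culture. Ours also share an integrant, so they may represent only one of eight states. We will therefore use one as the parent for a round of renewed switching. Resupplying recombinase on a plasmid can flatten the wild-type preference, and removing it captures the resulting states.

**Reopening the switches.** The gene, with an active promoter, will be cloned into a replicating E. coli–Bacteroides shuttle plasmid and conjugated into the parent. Integrating vectors are excluded because the gene has to be lost. Transconjugants will be grown under selection.

**Decision point.** Orientation PCR, with parent and wild-type controls, must show both forms well represented at all three sites. Failing that, we will add passages or adjust expression. This check is essential because the effect is known from only one recombinase.

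**Closing the switches.** Four independent cultures will be passaged without antibiotic, plated, and patched, with passage continuing until sensitive clones are plentiful.

**Sample size.** Cured clones will be typed at all three sites. For 95% recovery of a state, n = ln(0.05)/ln(1 − p). We will initially estimate p by multiplying qPCR orientation fractions, assuming independence, and revise it from the first batch. Equal frequencies are unlikely. A state at 2% would require 149 clones.

**Acceptance.** We will restreak several independent isolates per state. Each must test negative by PCR for plasmid and intact recombinase gene and hold single orientations through passage. We will sequence the switches for differences in repeat number, measure all three transcripts in all eight states to detect cross-regulation, and assess settling before any growth comparison.

**Contingencies.** Allelic exchange will supply states that remain missing or cannot be cured. Renewed mixing in cured isolates will prompt a search for another recombinase.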